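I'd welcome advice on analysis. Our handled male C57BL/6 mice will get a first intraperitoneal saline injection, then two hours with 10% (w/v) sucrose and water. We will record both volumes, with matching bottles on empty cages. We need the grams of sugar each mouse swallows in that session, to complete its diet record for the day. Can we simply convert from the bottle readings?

Spillage would be most people's worry, but your empty cages measure it.

This does resemble a design in which a shifting denominator causes trouble, since a result divided by a growing total falls by itself. An unfamiliar injection can make mice drink extra water, probably through stress, lowering sucrose preference although sucrose intake holds. Preference studies therefore need consecutive days of vehicle injections, until water intake settles.

Your mice may well drink that extra water. To mislead you, however, it would have to enter your calculation, and you want an absolute amount of sugar actually swallowed. Water contributes none, and you never divide by it. Go ahead without extra sessions. Subtract the drip from each sucrose volume, multiply by 0.1 g per mL, and enter the result in the record.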